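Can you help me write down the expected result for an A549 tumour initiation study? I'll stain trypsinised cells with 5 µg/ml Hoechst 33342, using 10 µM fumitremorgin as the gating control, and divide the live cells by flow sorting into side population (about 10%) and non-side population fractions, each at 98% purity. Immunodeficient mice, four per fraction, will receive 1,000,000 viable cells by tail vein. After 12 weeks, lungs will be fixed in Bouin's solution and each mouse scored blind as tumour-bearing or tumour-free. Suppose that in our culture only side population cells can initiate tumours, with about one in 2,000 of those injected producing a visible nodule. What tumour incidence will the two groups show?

I'll imagine that the study ends with tumours in both groups, although fumitremorgin collapsed the side population, viability was good and both sorts met 98% purity. Working backwards, those checks all describe proportions, whereas a mouse responds to the absolute number of initiating cells it receives.

A side population mouse gets 980,000 side population cells. At one nodule per 2,000, that means about 490 nodules. A non-side population mouse gets 2% contaminants, or 20,000 side population cells, which means about 10 nodules. Its Poisson probability of having none is e^−10, roughly one in 20,000. Scoring mice as tumour-bearing or tumour-free makes these two outcomes identical.

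Could I be overstating the contamination? Some of that 2% might be borderline events rather than true side population cells. But even at 0.2%, I would expect one nodule per mouse and 63% incidence. Keeping incidence below about 10% at this dose requires no more than roughly 200 contaminants, or 99.98% purity, which is a hundredfold cleaner than planned.

I also wonder about Hoechst toxicity, since the non-side population retains more dye. That could bias a real comparison, but under your assumption those cells cannot initiate tumours anyway, and the contaminants pump the dye out. It won't keep these mice tumour-free.

I would write down 4/4 tumour-bearing mice in both groups, which would misleadingly suggest that both cell types initiate tumours. The underlying burdens would be about 490 versus 10 nodules, and the heavily affected mice may reach humane endpoints before 12 weeks. To reveal the difference, I would count nodules and use a limiting dilution series, such as 1,000, 10,000 and 100,000 cells. At 10,000 cells, expected incidence is about 99% for the side population and 10% for the non-side population, with the latter explained entirely by contamination.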